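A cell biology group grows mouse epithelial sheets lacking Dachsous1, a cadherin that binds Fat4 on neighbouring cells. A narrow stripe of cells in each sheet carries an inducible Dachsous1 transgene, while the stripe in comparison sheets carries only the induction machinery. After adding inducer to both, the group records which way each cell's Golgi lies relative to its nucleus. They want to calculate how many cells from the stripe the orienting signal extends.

Taking the outermost altered cell as the limit could overstate the range, because a transgene may shift distant cells without signalling through its partner.

Let mean polarity at distance d contain a background B, a nonspecific transgene effect N and a signalling effect S. The existing cultures give

E = B + N + S, and E₀ = B.

Their difference is N + S. Wherever S has faded but N persists, the signal seems to continue.

To isolate N, express the same transgene in sheets lacking Fat4 throughout. This knockout has its own background, B′, so it needs its own transgene-free comparison:

C = B′ + N′, and C₀ = B′.

Using E − C would leave B − B′ in the answer. Removing each background first gives

(E − E₀) − (C − C₀) = S + (N − N′).

This estimates S if nonspecific effects are similar in both knockouts. The procedure follows from that.

1. Grow all four types from one parental line, with the same construct and induction. Begin with at least five independent cultures each, and let their variance set the final number.
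2. Count distance using cell outlines, excluding cells between two sources.
3. Score blind at each distance in each culture, using (toward − away)/(all cells, including sideways ones).
4. Compute (E − E₀) − (C − C₀), with a confidence interval across cultures.
5. Take the farthest reliably positive distance as the range, provided all nearer positions respond.
6. Confirm that Fat4-deficient cells touching the stripe are not clearly reoriented. If they are, the control may still be signalling.
7. Check whether distant cells follow their inner neighbours. Changes regardless of the neighbour argue against relay.

The reasoning comes from fly larvae, where evidence is limited and the distant changes are unexplained. It predicts no particular range in mouse cells, so first see whether immediate neighbours respond at all, and inspect C − C₀ for the size of the nonspecific shift.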